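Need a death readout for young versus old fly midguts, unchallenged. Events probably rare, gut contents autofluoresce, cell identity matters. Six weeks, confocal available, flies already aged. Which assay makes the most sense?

I'd use TUNEL with a far-red label on whole-mount midguts, plus antibodies for cell identity. It works on the flies you already have, largely avoids the gut's green autofluorescence, and gives a nuclear signal you can assign to a cell. Genetic reporters would use up your six weeks in crossing and aging.

Dissect both ages together, using one sex. Fix in 4% formaldehyde for 45 to 60 minutes, permeabilize in 0.3% Triton X-100 for 30 minutes, and run the TdT reaction for an hour at 37 °C. Skip proteinase K, which damages epitopes. Then stain for Prospero and Armadillo, which can share a channel because one is nuclear and the other junctional. With DAPI, enterocytes have large polyploid nuclei, enteroendocrine cells are Prospero positive, and progenitors are small, Prospero negative and strongly outlined. Two or three hours on 5% sucrose before dissection reduces food fluorescence, but keep it brief and identical between groups.

Spend the first week piloting on spare young flies, including a no-enzyme control, a DNase-treated gut, and flies fed 25 µg/ml bleomycin for a day or two. Include an old no-enzyme gut too, since background rises with age.

Then aim for 15 to 20 guts per age over three sessions. Tile the same region, such as R4, at 1 to 2 µm steps, and score blind. Count only signal in epithelial nuclei, because luminal bacteria and food DNA can label. Report positives per thousand cells of each type, with the gut as the replicate, since old guts accumulate progenitors.

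TUNEL isn't specific for apoptosis, so stain a subset for cleaved Dcp-1 at 1:100. That is the better primary assay if your question is specifically about caspases, and the fallback if TUNEL is noisy. SYTOX on live guts is better for membrane rupture, though dissection damage also labels. Whichever you use, dying cells are shed quickly, so counts are a snapshot rather than a death rate.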